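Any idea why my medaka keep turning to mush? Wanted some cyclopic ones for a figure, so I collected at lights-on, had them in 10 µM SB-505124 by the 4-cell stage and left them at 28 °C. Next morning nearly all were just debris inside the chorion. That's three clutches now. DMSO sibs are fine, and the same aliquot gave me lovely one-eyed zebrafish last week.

My best bet is that you're dosing too early. Medaka given SB-505124 before the blastula stage tend to disintegrate, for reasons that aren't known, so the 4-cell start that works in zebrafish doesn't transfer. Dose is a less likely culprit, since 10 µM is only a little above the 7.5 µM that often gives cyclopia when added at blastula. Your DMSO sibs and zebrafish make bad eggs, solvent or a spoiled aliquot unlikely.

Collect as usual, roll off the attachment filaments, and hold the eggs in plain medium until blastula (Iwamatsu stages 10 to 11, roughly six to eight hours at 28 °C). Stage by eye, since some females spawn before lights-on. Then add the drug to 7.5 µM and keep it in, leaving the chorions on and the dish in the dark.

Your strain may respond differently. To separate timing from dose in one go, pool the morning's eggs and try 5, 7.5 and 10 µM at both early and late blastula, with around ten embryos each. Include matched DMSO controls and a few in your original condition. If 10 µM works when added later, it was timing. If only the lower doses survive, concentration matters too. If everything survives with two eyes, go up to 15 or 20 µM, keeping the blastula start.

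Look in that evening and first thing next morning. If they still fall apart, check that none were dosed before blastula, then try less drug. If there's no window between dead and normal, try a pulse from blastula to mid-gastrula, followed by three washes and a fresh dish.

Don't judge the eyes on a zebrafish schedule. Score at two days, expecting missing somites and severe nervous system defects too, and take your figure at three to four, when retinal pigment makes a single eye obvious. Photograph good ones as you find them, since severe embryos may not last, and use 3% methylcellulose to hold them face-on beside a DMSO sib.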